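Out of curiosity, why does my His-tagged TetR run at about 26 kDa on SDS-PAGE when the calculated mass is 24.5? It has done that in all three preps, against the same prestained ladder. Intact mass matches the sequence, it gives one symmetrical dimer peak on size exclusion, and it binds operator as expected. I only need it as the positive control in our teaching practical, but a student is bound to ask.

Nothing is wrong with your protein. A difference of 1.5 kDa is about 6%, well within the roughly 10% accuracy you can expect from SDS-PAGE. The intact mass is the accurate measurement, and with a clean dimer peak and normal operator binding, you have a good positive control.

A gel measures how fast a protein moves relative to the standards. Converting that to mass assumes that all proteins bind the same amount of SDS per gram and unfold into similar shapes, which is only approximately true. Charge and amino acid composition both have an effect, and His-tagged proteins often run a little high. Prestained markers add their own error, because the attached dye alters their mobility and their apparent sizes vary with the gel and buffer system. Since you used the same protein and ladder each time, you would expect the same offset in all three preps.

For the student, you could say, "The gel estimates size by comparison with other proteins, and each one runs a little differently, whereas mass spectrometry measures the mass itself." If they wonder where the dimer went, SDS and heating separate it into monomers.

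I'd put "calculated mass 24.5 kDa, runs at about 26 kDa" in the handout. You could also have them plot log mass against migration for the ladder and compare their TetR estimates, which will show them how approximate the method is.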